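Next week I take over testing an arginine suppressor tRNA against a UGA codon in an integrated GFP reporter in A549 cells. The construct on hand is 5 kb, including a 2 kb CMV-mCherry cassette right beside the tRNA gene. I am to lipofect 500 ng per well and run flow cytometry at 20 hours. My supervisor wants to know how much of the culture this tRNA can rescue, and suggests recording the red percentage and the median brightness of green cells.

A cell turns red when Pol II transcribes the marker, and green when Pol III supplies enough suppressor tRNA to read through the stop. The red count therefore reports on a different polymerase, and the green median describes only cells that succeeded. Neither tells me how many failed.

That gap matters in exactly my system. In lipofected A549 cells, a nearby CMV marker sharply cuts the fraction showing readthrough, and the deficit grows between 12 and 20 hours. At my endpoint, I should expect about as many red cells as a marker-only plasmid would give, with the few green cells about as bright as those from a tRNA-only plasmid. Both suggested numbers could look excellent while I badly underestimate how many cells this tRNA can rescue.

First, I'll remove the entire mCherry cassette to get the matching 3 kb plasmid.

Second, I'll match copies. The equivalent of 500 ng of the original is 500 × 3/5 = 300 ng, to which I'll add 200 ng of promoterless filler. I'll lipofect the two preparations in parallel, leaving some reporter cells untransfected to set the green threshold.

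Third, at 20 hours I'll gate on live cells and compare the percentage that are green, with no selection on red. This is the comparison that answers my supervisor's question, so it goes at the top of the report.

Fourth, if the original falls short, I'll try the 3 kb plasmid with a separate mCherry plasmid replacing some filler. I can't promise that this restores readthrough, and some red cells may have missed the tRNA plasmid, so I'll check its green percentage against the tRNA-only well.

Recloning with EF1a isn't a good bet, because that promoter also causes a large loss. Nor is turning the cassette around, as tandem and convergent versions behave alike.

We can keep the original for any job where its measured green yield is enough. For the question of how much of the culture this tRNA rescues, I'll quote the marker-free figure.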